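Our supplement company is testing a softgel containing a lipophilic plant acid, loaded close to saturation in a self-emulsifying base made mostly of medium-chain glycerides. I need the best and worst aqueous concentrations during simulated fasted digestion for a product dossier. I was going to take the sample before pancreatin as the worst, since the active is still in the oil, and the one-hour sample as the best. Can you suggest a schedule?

Treat the sample just before pancreatin as your likely best case. Fine droplets stay in the supernatant after benchtop centrifugation, so the active inside them counts as aqueous. For the worst case, sample about 5 minutes after adding enzyme and inhibit lipase immediately. The active can drop into dense oil and precipitate at that stage, then partly return, so the one-hour value may be neither extreme. Spin both samples identically and avoid the oil above the pellet. Evidence beyond one acidic drug and its salts is lacking, so check your timing with a pilot.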